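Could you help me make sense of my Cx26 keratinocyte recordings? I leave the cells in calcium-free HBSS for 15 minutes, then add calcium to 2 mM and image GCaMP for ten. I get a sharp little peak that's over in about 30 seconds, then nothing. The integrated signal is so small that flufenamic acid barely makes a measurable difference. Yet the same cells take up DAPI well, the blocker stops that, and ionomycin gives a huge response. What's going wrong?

My best bet is that the calcium-free preincubation is too harsh. Your DAPI and ionomycin results show that the channels open and the sensor works. Your little peak is probably influx before 2 mM calcium closes the hemichannels. In Cx26 keratinocytes, most of the area normally comes from a broad second wave peaking two to three minutes after add-back. Too little calcium beforehand can abolish that wave, leaving little signal to block. The wave may be release from stores that drain without calcium, though that mechanism is uncertain.

Try preincubating with about 60 µM calcium and no EGTA, or in calcium-free medium supplemented to that level. Even 20 µM can be too low. Run 60 and 100 µM beside your current protocol and a five-minute calcium-free incubation, each with and without flufenamic acid, and keep whichever restores the wave and shows the clearest block. To check the stores, add ionomycin before any add-back, in calcium-free solution. A much smaller release than in freshly rinsed cells indicates depletion.

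If that doesn't help, check the buffer. Bicarbonate HBSS drifts in pH outside the incubator, so use 10 to 20 mM HEPES at pH 7.4, with glucose, at 37 °C.

Image at one or two frames per second and keep integrating all ten minutes to capture the wave. Only if it won't return should you integrate just the first minute, since nine minutes of baseline adds mostly noise. If the peak is just as large in cells lacking Cx26, it isn't reporting your channels, and I'd use the DAPI uptake slope, which already works.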